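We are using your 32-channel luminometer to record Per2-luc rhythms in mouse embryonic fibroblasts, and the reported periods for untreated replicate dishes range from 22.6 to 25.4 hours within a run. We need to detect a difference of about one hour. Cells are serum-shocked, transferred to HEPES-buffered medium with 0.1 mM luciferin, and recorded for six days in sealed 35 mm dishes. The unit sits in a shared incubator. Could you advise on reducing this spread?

The likeliest cause is temperature variation in the shared incubator. Fibroblast period is well compensated for steady temperature, but daily swings from door opening can shift the phase and distort the estimate. Log the temperature at both ends of the unit for a few days, keep its vents clear, and if possible use a dedicated, dry incubator at 36 to 37 °C without CO2.

Before running anything new, reanalyze your existing data, since fitting is the next suspect. Discard the first 24 hours, subtract a 24 hour running average, and fit a damped sine over the same window for every dish. Then plot period against channel position and amplitude for several runs. A pattern by position points to temperature or a detector, while outliers with weak rhythms point to the cultures.

Leaking seals are another possibility, because evaporation concentrates the medium. Use coverslips on a continuous ring of vacuum grease, and weigh the dishes before and after recording. A loss of more than a few percent of the medium suggests a leak. Check too that the medium is low in bicarbonate (about 0.35 g/L with 10 mM HEPES), since standard DMEM turns alkaline in air. Your luciferin concentration is fine.

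If rhythms are weak, seed all dishes from one suspension, grow them to confluence, and replace the serum shock with 100 nM dexamethasone for one to two hours, which usually synchronizes more reproducibly. Then wash and add the same volume of prewarmed medium from a single batch.

Test these changes with a run of untreated dishes, aiming for a standard deviation of 0.3 to 0.5 hours. At 0.5 hours, six dishes per group gives over 80% power to detect a one hour difference. If it stays near 0.8, you can still manage with about 12 per group. Either way, randomize treatments across positions and confirm the result in three independent runs.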